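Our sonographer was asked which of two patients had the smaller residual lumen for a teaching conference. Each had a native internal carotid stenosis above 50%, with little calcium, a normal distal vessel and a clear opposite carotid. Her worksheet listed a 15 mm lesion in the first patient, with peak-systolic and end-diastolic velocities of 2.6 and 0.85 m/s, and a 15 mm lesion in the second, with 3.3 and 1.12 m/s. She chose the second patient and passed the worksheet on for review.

Her reading is right.

A ranking by velocity can mislead when lesions differ in length. In carotid stenoses of at least 50%, from about 7 mm upward, longer lesions tend to produce faster jets at the same lumen area. Velocity follows length divided by area, so a long plaque can seem tighter than a short one that actually has the smaller opening. Both lesions on this worksheet measure 15 mm, however. Length cannot explain the gap, and the usual comparison stands.

The review therefore needs only the ordinary steps.

1. Confirm that the arteries are comparable. Both are unstented and lightly calcified, and neither patient has near-occlusion or significant disease on the other side.

2. Check the tracings. She should have sampled through each narrowing to find the highest velocities, using a correctly aligned Doppler angle of 60 degrees or less.

3. Confirm that the recorded lengths cover the entire narrowing, measured in diastole in the view where it looks longest.

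4. Compare the peak-systolic velocities. At 3.3 against 2.6 m/s, they point to the second patient.

5. See whether the end-diastolic velocities agree. At 1.12 against 0.85 m/s, they do.

She can present the second patient as probably having the smaller lumen. A length adjustment would put the same number into both calculations and return the same order, so there is no reason to make one. The word "probably" belongs on the slide because velocity is a noisy guide to area, and this ranking should not settle anyone's treatment.

Laboratories have had mixed results on the length effect. Before relying on it for a future pair of unequal lesions, she should check whether local Doppler errors against reference imaging grow with length. Today's worksheet can be signed as it is.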